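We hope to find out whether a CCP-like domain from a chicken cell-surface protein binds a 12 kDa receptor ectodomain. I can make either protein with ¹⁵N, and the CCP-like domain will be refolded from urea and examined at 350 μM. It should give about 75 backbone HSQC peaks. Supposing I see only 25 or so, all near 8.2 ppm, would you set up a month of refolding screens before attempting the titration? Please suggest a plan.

I would first spend one more spectrum on the existing batch. Dilute it to about 20 μM, bring CHAPS up in steps to 10 mM, and acquire a long HSQC. Use both changes together. Refolded TGM-D1 looks largely like random coil until treated this way, when it shows many dispersed peaks and close to its expected count. Your fifty missing peaks might belong to rigid residues in aggregates. Whether the chicken domain responds is an open question, so check for a spread of peaks totaling near 75.

Put the label on the receptor for the titration, and leave out detergent. Record it alone and with 1.2 equivalents of unlabeled domain, comparing heights as well as positions. TGM-D1 strongly weakens labeled TβRI's peaks in that arrangement, although the reverse experiment in CHAPS shows no significant perturbation. Run a nonbinding domain alongside, and don't take peak loss alone as proof of specificity.

If your domain recovers, compare matched 20 μM halves with and without CHAPS before trusting it in plain buffer. If it stays clustered, start the refolding screens.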